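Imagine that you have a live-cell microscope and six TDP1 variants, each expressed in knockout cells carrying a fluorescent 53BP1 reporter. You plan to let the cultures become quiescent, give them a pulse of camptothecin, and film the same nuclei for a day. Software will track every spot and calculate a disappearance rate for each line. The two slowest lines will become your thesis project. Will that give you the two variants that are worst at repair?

It might, but the films alone cannot tell you. They record when a protein leaves a spot, and you want to know when the DNA is rejoined.

Consider two TDP1 variants in quiescent RPE-1 cells after camptothecin. H493R keeps its foci. H263A loses them slowly and looks only slightly impaired a day later. Yet by neutral comet, at twice the drug concentration, H263A is the worse of the two. Your selection rule could throw away a variant like that, and adding γH2AX is unlikely to save it, since the two kinds of foci coincide.

So here is what matters most. Run neutral comets on all six variants, including the ones whose films look healthy, and give them exactly the treatment you use for imaging.

First, grow the variants, wild type and empty vector in a single culture format. Next, choose one dose. Try 25 µM camptothecin for an hour, and check that your software can still separate the spots. Wash into drug-free medium. Score foci and harvest sister cultures for comets without treatment, at washout and 24 hours later.

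Embed and lyse the cells, then run the slides for an hour at 0.5 V/cm in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3. Compare each line's tail moments with its own untreated value, and put those results beside the foci counts.

Should they conflict, you can get a second physical measurement by premature chromosome condensation, which works without the cells dividing. Fuse recovered cells with mitotic HeLa cells, five to one, in 50% polyethylene glycol. Give them an hour at 37 °C with demecolcine, then count fragments on Giemsa-stained spreads.

Now choose your project. If the assays agree, take the two slowest lines from the films. If any line loses its spots but keeps its tails, take the two with the most broken DNA remaining.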